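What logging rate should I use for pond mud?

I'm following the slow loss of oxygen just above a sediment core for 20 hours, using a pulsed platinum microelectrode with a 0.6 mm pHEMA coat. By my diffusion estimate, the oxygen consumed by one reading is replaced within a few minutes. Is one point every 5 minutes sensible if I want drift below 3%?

Go hourly, because the total number of pulses matters even when oxygen recovers between them. With that coating, each pulse can add roughly 0.1% to the current magnitude. Your 240 readings could add about a quarter, making the water seem better oxygenated than it is. Divide your tolerance by the gain per pulse: 3 / 0.1 allows 30 readings, at least 40 minutes apart. That per-pulse figure is tentative, so rehearse the full schedule in air-saturated, protein-free buffer at steady temperature, and slow down if the signal climbs too far.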